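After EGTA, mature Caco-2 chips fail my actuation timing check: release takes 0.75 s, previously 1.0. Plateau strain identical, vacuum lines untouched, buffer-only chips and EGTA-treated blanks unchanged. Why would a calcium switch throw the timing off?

Your timing is probably fine, and the check is picking up the cells. A mature monolayer can add viscoelastic drag that slows recoil. EGTA opens calcium-dependent junctions and mechanically uncouples the cells, so release speeds up, while the PDMS still sets plateau strain. Your controls argue against the hardware or buffer.

The effect doesn't appear in every setup, so confirm it in yours. First, see whether 0.75 s is close to your blanks' release time, or better, a trypsinised chip's on the same lines. Track pores or walls, since rounding cells can fool the tracker. Then restore calcium and remeasure at about 2, 6 and 24 hours. A return towards 1.0 s alongside recovering ZO-1 staining or barrier function would support a junctional effect. If it stays fast, look for detachment.

Run future timing checks on blanks, and keep these traces, because the release time constant, compared with that cell-free baseline, could be a useful contact-free readout of monolayer integrity.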